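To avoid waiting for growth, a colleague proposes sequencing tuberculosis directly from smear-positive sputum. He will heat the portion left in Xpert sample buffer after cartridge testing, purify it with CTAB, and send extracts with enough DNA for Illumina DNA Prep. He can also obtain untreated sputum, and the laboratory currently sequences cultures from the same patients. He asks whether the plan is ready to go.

Sputum reads come from whatever DNA becomes a library, whether human, tuberculous or from other microbes, so total DNA says little about tuberculosis coverage. His buffer adds a further problem. With cultures, Xpert buffer and heat give extracts that fail library preparation even at high yield, and CTAB purification doesn't rescue them. He should start from untreated sputum.

GenoLyse followed by ethanol precipitation and bead clean-up is worth trying. It maps about as well as CTAB for uncontaminated, DNase-treated primary cultures, although the evidence is slim. Performance on direct sputum isn't established, so he shouldn't assume he will get the roughly four-fifths mapping expected from cultures.

He should divide a few specimens, including a scanty one, between this route and the current one. The 615 bp pncA PCR comes first, and a missing band means troubleshooting or changing method. A band justifies sequencing but doesn't guarantee its success. The laboratory should keep sequencing from culture unless the direct route gives comparable or better mapping and depth per read.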